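Can washing a sample change which organism seems most successful? Clumping Bacillus strains build thick films on seedling roots, but much of that growth shears off during rinsing. Colony counts from washed roots consequently underrate them against strains that live dispersed. Any tidying step can bias a ranking if the competitors differ in how much of them it removes.

**Exercise**

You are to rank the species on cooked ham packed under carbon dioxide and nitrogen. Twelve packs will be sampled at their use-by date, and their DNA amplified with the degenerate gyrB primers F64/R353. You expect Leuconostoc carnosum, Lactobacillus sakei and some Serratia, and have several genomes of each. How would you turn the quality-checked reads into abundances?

**Solution**

You must decide which reads to keep, and that decision is your rinse. It is tempting to retain only the intended single-copy gene. However, these primers also amplify its paralogue parE, which contributes 60–90% of Leuconostoc reads, about 30% of L. sakei reads and no Serratia reads. Leuconostoc thus resembles the clumping strain. Its count would shrink 2.5- to 10-fold, against 1.4-fold for L. sakei, and the wrong species could take first place.

Cells washed off a root are gone from the assay, whereas these reads can simply be counted. Extract both genes from your genomes, trim them to the amplicon, and label them by gene and species. Assign reads against the combined set, choosing identity cutoffs from the distances within and between species. Then calculate:

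abundance = (species' gyrB + parE reads) / (all gyrB + parE reads).

Do not divide by two, because summing does not inflate these species in practice. Confirm close rankings by species-specific qPCR.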